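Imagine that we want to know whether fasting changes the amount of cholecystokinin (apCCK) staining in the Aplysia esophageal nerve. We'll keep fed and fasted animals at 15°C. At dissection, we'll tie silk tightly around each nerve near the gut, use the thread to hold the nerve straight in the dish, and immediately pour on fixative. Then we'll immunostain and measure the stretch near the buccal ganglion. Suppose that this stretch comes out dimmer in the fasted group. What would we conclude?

A hasty answer would blame the thread and throw away a perfectly usable comparison. You can see the temptation. When a tie severs this nerve in a living animal, and that animal spends another three days at about 15°C, apCCK staining does fall on the ganglion side. And here we have a tight knot and a dim stretch near the ganglion.

But look at when our knot goes on. We tie it at dissection, and the fixative follows immediately. The nerve is connected to the gut throughout the days of feeding or fasting, and the silk is only a handle. What we preserve is the staining that the animal had when we dissected it. So we carry out an ordinary comparison between groups.

First, we leave the tissue overnight in the fixative, which is 4% paraformaldehyde, 0.2% picric acid and 25% sucrose in 0.1 M Na2HPO4.

Second, we wash and stain the whole mounts at room temperature. A workable schedule is affinity-purified apCCK primary antibody at 1:5000 for four to seven days, followed by washing and secondary at 1:500 for two to three days. We process fed and fasted samples side by side, so that they get the same solutions for the same time.

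Third, we image every nerve at identical settings, since brightness is the very thing we are comparing.

Fourth, with the group names hidden, we outline the same stretch near the ganglion in each image and take its mean pixel intensity. If we have both nerves from an animal, we average them, so that each animal contributes one value.

Finally, we compare the groups, estimating the difference and its confidence interval in the usual way. If the fasted values are reliably lower, we conclude that fasted animals have less apCCK staining in that stretch of the esophageal nerve.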